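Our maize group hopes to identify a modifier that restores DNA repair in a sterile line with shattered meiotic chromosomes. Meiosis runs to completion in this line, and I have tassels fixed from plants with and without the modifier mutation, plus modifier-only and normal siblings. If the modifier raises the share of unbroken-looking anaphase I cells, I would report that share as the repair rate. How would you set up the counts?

That figure could credit repair to cells whose chromosomes end up broken. This happens in Arabidopsis mnd1 dmc1 male meiosis, where many cells look sound in division one and almost all have fragments in division two. Maize need not follow suit, so test it. For each plant, including controls, tally the proportion with fragments at metaphase I to anaphase I and at anaphase II, after sisters split. A distinct increase means that the early figure inflates rescue. If nearly all late cells are fragmented, report that repair is still defective.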